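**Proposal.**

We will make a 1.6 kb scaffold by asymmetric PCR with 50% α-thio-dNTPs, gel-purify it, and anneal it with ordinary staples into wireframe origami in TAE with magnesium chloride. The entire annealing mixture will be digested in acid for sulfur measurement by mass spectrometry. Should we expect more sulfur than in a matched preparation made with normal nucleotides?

**Review.** A modification pushed this far raises the question of overshoot, since forcing one step can leave a disordered product. That matters whenever the readout depends on the product's structure. In serum protection it does: survival peaks at about 15–20% α-thio-dNTPs, roughly doubling at ten hours, while folding suffers at 35%, even with extra staples, and is poor at 50%.

Your particles may well misfold too. However, everything in the tube goes into the acid, and a tangled scaffold holds the same sulfur atoms as a neatly folded one. Expect more sulfur in the modified preparation, because phosphorothioate linkages contain it and ordinary DNA does not. Keep the 50% mixture, pool enough PCR product to match the scaffold amounts, and run the digestion as written.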